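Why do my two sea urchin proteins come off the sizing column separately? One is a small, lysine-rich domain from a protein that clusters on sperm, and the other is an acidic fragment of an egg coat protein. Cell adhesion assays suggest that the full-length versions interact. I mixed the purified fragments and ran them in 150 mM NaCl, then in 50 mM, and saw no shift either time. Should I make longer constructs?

Salt screens attraction between charged patches, and a column pulls weakly bound partners apart, so even 50 mM can be tenfold too much. Before recloning, dialyze both fragments into 20 mM HEPES, 5 mM NaCl, pH 7.2, then mix and run them in it. That figure rests on thin evidence, so test upward gently, since even 10 mM may break the complex. Accept losing free basic protein to the resin, and judge by co-elution on gels against each fragment alone. Low salt encourages nonspecific binding, so confirm by native mass spectrometry near 5 mM ammonium acetate.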